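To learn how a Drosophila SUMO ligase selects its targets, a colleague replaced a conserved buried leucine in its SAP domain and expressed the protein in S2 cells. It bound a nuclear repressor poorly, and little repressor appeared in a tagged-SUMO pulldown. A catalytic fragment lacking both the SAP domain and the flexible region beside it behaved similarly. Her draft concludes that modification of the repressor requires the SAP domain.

The two constructs agree, but each could fail for its own reason. The substituted domain may misfold and impede the enzyme, while the fragment may miss contacts supplied by the flexible region. She should remove only the SAP fold, retain that region, and repeat both assays beside wild type, inactive ligase and empty vector. If this protein works at comparable abundance, the domain is dispensable here, whatever the earlier constructs suggested. If it fails, she should vary the boundary and verify folding before keeping her conclusion.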